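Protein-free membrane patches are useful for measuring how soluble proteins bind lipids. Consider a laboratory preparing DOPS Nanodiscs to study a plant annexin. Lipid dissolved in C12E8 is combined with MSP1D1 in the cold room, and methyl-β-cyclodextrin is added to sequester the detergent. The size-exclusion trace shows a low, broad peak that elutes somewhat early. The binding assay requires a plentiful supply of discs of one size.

Assembly temperature should be corrected before the lipid ratio is adjusted. Being above the lipid's phase transition does not guarantee good discs with cyclodextrin, probably because it captures detergent faster than cold lipids can rearrange. Prewarm the mixture for 5 minutes at 30 °C, add cyclodextrin equimolar to total detergent in one portion, and mix immediately. Maintain that temperature for 10 minutes, or 15 for millilitre volumes, and chill afterwards. Prolonged cooler incubation offers no advantage. Better assembly appears as a taller, narrower, later peak in absorbance at 280 nm.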